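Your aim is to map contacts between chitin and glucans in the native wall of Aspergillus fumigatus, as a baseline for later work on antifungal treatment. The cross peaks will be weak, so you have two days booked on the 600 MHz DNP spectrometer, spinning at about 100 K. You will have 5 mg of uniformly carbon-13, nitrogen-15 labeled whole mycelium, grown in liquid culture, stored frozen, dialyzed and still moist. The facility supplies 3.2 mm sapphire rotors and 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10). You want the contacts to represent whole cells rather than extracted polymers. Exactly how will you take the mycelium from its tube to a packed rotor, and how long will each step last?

You have 5 mg of moist, tangled hyphae and a viscous radical solution. The weak cross peaks depend on polarization reaching the chitin and glucans throughout that mat, so the first problem is getting AMUPol into the walls.

With only a brief soak, I would expect the liquid to coat the clumps and leave their interiors poorly supplied. The solvent could then polarize beautifully while much of the wall gained little. Soaking overnight would help diffusion, but thawed cells can release reductants that destroy nitroxides. Dialysis should have removed many of these, so minutes seem safe, while hours could cost more than they gain.

Mechanical mixing shortens the distance the radical must travel. Would it spoil the native contacts? Hard milling might, but light hand grinding of wet material mainly separates clumps and breaks some hyphae, on a scale far above the subnanometer contacts you measure. It involves no chemical extraction.

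More radical is unlikely to help, since it also broadens and quenches nearby signals. Dilution is a small concern too, because a few microliters of retained water in 50 µL should leave enough glycerol to form a glass.

So thaw the mycelium on ice for about ten minutes if it is frozen, then blot it for a few seconds without drying it. Put it in a small chilled agate mortar, add the 50 µL, and grind gently for ten to fifteen minutes, gathering it back under the pestle until it is an evenly wetted paste. Spend about five minutes transferring all the solids into the sapphire rotor, using brief spins to settle them and removing surplus liquid. Allow two more minutes for the plug and cap, then insert it straight into the cold probe and give it about fifteen minutes to equilibrate.

I am fairly confident in this gentle wet grinding and prompt freezing, although the times are estimates. Before committing the two days, compare spectra with the microwaves on and off, judging the enhancement at the carbohydrate signals near 100 to 105 ppm, where glycerol cannot mislead you.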